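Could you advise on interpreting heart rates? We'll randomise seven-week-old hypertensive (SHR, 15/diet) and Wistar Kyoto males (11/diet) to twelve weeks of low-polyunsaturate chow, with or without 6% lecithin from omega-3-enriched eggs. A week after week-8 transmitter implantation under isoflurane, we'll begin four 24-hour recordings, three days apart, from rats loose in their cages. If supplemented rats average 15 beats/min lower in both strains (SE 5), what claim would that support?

I start with what the transmitter counts, which is pressure pulses or ECG beats in undisturbed rats. Dietary lecithin shouldn't distort that count, so I'm asking what else could slow the heart.

Could it be surgical recovery? The isoflurane will be long gone, and both diet groups undergo the same operation. Some tachycardia may linger at a week, but it would have to differ between diets by about 60 beats/min in the first session alone to create your average. That seems unlikely, and a gap persisting across all four recordings would answer it.

Could supplemented rats simply move less? If activity adds roughly 50 to 100 beats/min, they would need about four to seven extra hours of rest daily, which I have no reason to expect. With an inactive supplement, I'd expect a difference near zero, whereas yours is three standard errors away.

I would therefore claim that this supplement lowers 24-hour heart rate in freely moving male SHR and Wistar Kyoto rats on low-polyunsaturate chow by about 15 beats/min (95% interval roughly 5 to 25), after nine to ten weeks of feeding. The effect appears not to require hypertension. It belongs to the whole lecithin preparation, since this comparison doesn't separate omega-3 from choline or added fat.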